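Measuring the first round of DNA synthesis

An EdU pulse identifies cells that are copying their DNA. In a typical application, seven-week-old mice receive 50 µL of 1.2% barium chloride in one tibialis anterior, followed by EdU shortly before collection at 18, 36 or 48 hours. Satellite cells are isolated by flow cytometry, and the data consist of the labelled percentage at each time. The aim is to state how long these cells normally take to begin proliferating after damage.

A quick reading of this curve would overstate the time that satellite cells need, and would attribute to the whole population the behaviour of a small remnant. Barium chloride does not spare stem cells. At 50 µL, most are gone by 18 hours and the rest are slow to divide. Collecting more cytometer events merely measures that delayed response more precisely.

The essential change is to reduce the injection to 10 µL, keeping the concentration at 1.2%. About half the cells will still die, but more survive and they divide sooner.

1. Anaesthetise each mouse and give pain relief. Load the 10 µL into a microsyringe with a 30-gauge needle.
2. Follow the usual, though unoptimised, technique of injecting lengthwise for about ten seconds as the needle retreats, then pausing before it leaves.
3. Before the full series, count cells from uninjured mice and at 18 and 48 hours. Express each injured count as a fraction of the uninjured count per muscle.
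4. Verify the 18-hour loss by Pax7 staining. If the tissue retains well under a third of its cells, re-examine delivery.
5. Survey sections from end to end for intact patches, whose resting cells lower the labelled percentage. Correct the needle track before considering more fluid.
6. Divide the cells needed by a low-end pilot yield to set pool size. At a provisional 1,800 per muscle, 3,600 cells require two muscles.
7. Tabulate absolute numbers next to percentages. Neither EdU nor Ki67 proves that a cell has finished dividing.

Substituting cardiotoxin leaves the volume problem in place, and severe freezing removes nine-tenths or more of the cells. Nor is a healthy day-four response a useful check, since proliferation has caught up by then.

The ideal volume and the length of the delay remain uncertain. Where hours matter, sample densely in a pilot using your own strain and age group.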